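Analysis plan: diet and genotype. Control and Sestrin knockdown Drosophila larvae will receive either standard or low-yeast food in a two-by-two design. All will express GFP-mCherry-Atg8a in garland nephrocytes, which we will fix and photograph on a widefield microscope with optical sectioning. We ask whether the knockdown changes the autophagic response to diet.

The fluorescence in these images comes from reporter that has been made and not yet destroyed. Nephrocyte autophagy apparently removes it so fast that active cells fade without showing large puncta, and the leftover mCherry is inconsistent. Vesicle counts and red/green ratios would therefore mislead. We will treat loss of whole-cell GFP as increased autophagy.

1. All groups will share a driver, temperature, UAS dosage and unsaturated exposure.
2. Background-corrected mean GFP will be taken from complete cell outlines in central sections, then averaged per animal under one selection rule.
3. Each animal's value will be divided by the mean for control larvae on standard food.
4. We will test the genotype-by-diet interaction with animals as replicates.

Diet can alter translation and cell size, so larvae expressing plain GFP will undergo the same treatments, and electron microscopy will check key differences. Reports on this readout do not all agree. We will accept it only if signal falls with Tor RNAi and rises with Atg5 RNAi on our instrument.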